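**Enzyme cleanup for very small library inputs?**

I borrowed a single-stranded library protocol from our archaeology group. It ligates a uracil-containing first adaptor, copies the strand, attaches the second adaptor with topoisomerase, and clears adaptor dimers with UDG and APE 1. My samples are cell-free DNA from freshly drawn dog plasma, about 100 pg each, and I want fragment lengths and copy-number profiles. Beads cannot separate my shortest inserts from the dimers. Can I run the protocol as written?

**Best answer**

A hasty verdict that UDG is unsafe here would cost you your best dimer control and protect nothing you need.

The concern arises when the sample itself contains uracil, as ancient DNA does. Topoisomerase joins the second adaptor to the original strand, and the copy remains incomplete until fill-in. Digesting before then can erase the 3′ C-to-T signal used for authentication, even though yield and mapping look normal. For those samples, you would replace the adaptor's uracil with a dSpacer, a stable abasic analogue, and omit the enzymes.

Your DNA comes from fresh plasma and has negligible uracil. It is also scarce, and at very low input dSpacer suppresses dimers less well than digestion does.

Go ahead as written. Add 1 µL each of UDG and APE 1 to the 50 µL PCR mix and incubate at 37°C for 15 minutes. Fill in at 72°C for five minutes before the first denaturation, then amplify. Carry a blank alongside and check the size traces for dimers before sequencing.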